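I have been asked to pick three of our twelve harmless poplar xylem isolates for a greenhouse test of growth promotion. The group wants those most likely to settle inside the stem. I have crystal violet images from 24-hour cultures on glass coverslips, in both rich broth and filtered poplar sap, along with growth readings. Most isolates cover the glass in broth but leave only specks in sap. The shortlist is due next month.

I can't rank these yet. Sap supplies the stem's fluid, but glass lacks its cellulose-rich wall, so I could discard good colonizers. A wall-like coating can raise coverage severalfold. I'll repeat the assay on carboxymethyl cellulose (CMC) anchored with dopamine.

I'll dissolve sodium CMC at 10 mg/mL in 0.1 M MES, pH 5.5, add one-third volume of ethanol, and activate with one equivalent of DMTMM for 15 minutes. Then I'll stir with 0.7 equivalents of dopamine hydrochloride for a day in darkness, dialyze (two days against 1% NaCl, three against water), and freeze-dry.

The coverslips get 20 mg/mL conjugate in water, plus 20 µL of 1 M NaOH per mL, overnight at 37°C, then three rinses. Each isolate goes on coated and bare glass in both media. I need matching cell-free blanks, since CMC may hold crystal violet.

I'll shortlist by stained area fraction above blank on coated glass in sap, checking growth for starvation. Support for this coating is thin, so the greenhouse must still confirm colonization.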